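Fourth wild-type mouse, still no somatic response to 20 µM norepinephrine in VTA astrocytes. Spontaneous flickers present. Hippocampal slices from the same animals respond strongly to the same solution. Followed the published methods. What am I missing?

You may not be missing anything. VTA somatic responses to norepinephrine range from nearly every cell to none between labs, for unknown reasons. Your hippocampal slices show that the drug and rig work, and the flickers suggest live cells with working indicator. After four mice, a regional difference under your conditions is the best explanation.

Two alternatives deserve a check. The response may be confined to processes, so reanalyze your movies with small ROIs or an event-based tool such as AQuA, comparing event rates before and during the drug. Less likely, the VTA may be surviving slicing poorly, since flickers can persist in cells that can't produce a large store release.

To check, use one more mouse. In TTX at 32 to 34 °C, apply your usual norepinephrine, wash for fifteen minutes, and finish with 100 µM ATP. On fresh slices, try 50 to 100 µM norepinephrine to see whether sensitivity is simply lower. If ATP fills the somata and norepinephrine doesn't, believe the result for your preparation. If ATP also fails, that's inconclusive, since it can be weak in healthy VTA. Try NMDG recovery, cut the midbrain first and image deeper cells.

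Check whether the published methods actually came from VTA, and with which blockers, because responses without TTX can be driven by neurons. Compare age, indicator and slicing solutions too, though none is a proven cause. If the result holds, report it alongside your paired hippocampal data. If you just need to raise calcium in these cells, use an astrocytic Gq DREADD, or ATP if it works in your slices.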